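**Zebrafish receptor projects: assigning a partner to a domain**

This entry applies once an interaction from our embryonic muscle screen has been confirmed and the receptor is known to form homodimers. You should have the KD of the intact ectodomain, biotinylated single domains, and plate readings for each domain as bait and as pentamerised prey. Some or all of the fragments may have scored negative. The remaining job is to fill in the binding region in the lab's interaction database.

1. **Take every domain to surface plasmon resonance (SPR), including those negative in both orientations.** This step matters most, because confirming only hits can discard a domain with essentially intact affinity. Dimer disruption and loss during washing are possible, unproven causes. Order no chimeras or forced dimers yet.
2. **Match the surfaces by moles.** On streptavidin, capture about 150 response units of tag-only reference. Load the fragments and intact ectodomain to reference capture × construct mass / reference mass, so that responses are comparable.
3. **Gel-filter the partner immediately before injection.** Use monomer where possible, since multimers and aggregates make binding look tighter.
4. **Inject from 0.1 to 10 times the intact KD.** This covers the curve towards saturation. Use about 20 µl/min for equilibrium work and 100 µl/min for kinetics.
5. **Fit the reference-subtracted plateaus.** Use R = Rmax × C / (KD + C), with C as partner concentration. Compare KD and dissociation rate with the captured intact ectodomain, so that orientation is constant.
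6. **Estimate the active fraction.** Divide fitted Rmax by (captured response × partner mass / fragment mass). A low ratio with normal KD suggests a partly active preparation.
7. **Repeat negatives at higher density with a matched reference.** This is a precaution in case crowding helps fragments pair.
8. **Overlay duplicates after regeneration, then repeat with independent preparations.** These checks expose surface damage and faulty batches.
9. **Record only what was shown.** Specific, saturable binding at near-intact affinity assigns the main site but leaves the need for dimerisation open. For plate negatives alone, enter "binding not detected in plate assay".
10. **If SPR is negative throughout, check folding and oligomeric state.** Then try adjacent pairs and forced dimers, because some sites need two repeats. Evidence on recovering plate negatives is sparse, and SPR may not always succeed.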